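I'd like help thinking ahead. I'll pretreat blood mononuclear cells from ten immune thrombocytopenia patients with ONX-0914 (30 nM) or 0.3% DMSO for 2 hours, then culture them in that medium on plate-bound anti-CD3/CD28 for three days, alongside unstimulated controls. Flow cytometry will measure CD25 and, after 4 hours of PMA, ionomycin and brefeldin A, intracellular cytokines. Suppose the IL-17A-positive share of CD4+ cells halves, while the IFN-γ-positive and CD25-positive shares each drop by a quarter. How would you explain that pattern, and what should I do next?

ONX-0914 irreversibly inhibits the immunoproteasome, chiefly its LMP7 subunit, which is abundant in T cells and monocytes. Inhibition dampens T cell activation and reduces monocyte cytokines, such as IL-23 and IL-6, that support Th17 responses. A larger fall in IL-17A than in IFN-γ or CD25 fits that biology.

Toxicity deserves consideration because proteasome inhibition over three days can kill cells. However, 30 nM is a low concentration that should largely spare the constitutive proteasome. The readouts are also proportions, so uniform killing would not directly change them within a live-cell gate. To explain the result alone, death would have to remove about half the IL-17A producers beyond any general loss, and preferentially remove a substantial share of CD25-positive cells. Some loss is possible, but that much is unlikely at this dose.

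Subunit selectivity is a separate question. Covalent inhibition accumulates during continuous exposure, so LMP2 may also be partly inhibited by day three. That would limit a claim about LMP7 alone, but would leave the immunoproteasome explanation intact.

The likeliest reading is real, partial suppression of CD4 T cell activation, with the Th17 response more sensitive than the Th1 response. After three days without polarizing cytokines, this mostly reflects the expansion and function of existing memory cells. The next step is a dose series, roughly 10 to 100 nM with matched DMSO, including a proliferation dye, a fixable viability dye and absolute live counts. Early CD69, secreted IL-17A, RORγt and phosphorylated STAT3 would help separate reduced activation from a particular effect on the Th17 programme. Purified CD4 cells with and without monocytes would show whether the action is direct, and healthy donors would show whether patients' cells are unusually sensitive.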